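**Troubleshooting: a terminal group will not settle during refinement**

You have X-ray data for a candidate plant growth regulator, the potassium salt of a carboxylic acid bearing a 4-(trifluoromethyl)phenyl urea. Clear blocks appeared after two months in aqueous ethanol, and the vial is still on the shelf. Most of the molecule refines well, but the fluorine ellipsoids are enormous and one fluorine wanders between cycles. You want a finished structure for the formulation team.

**Possible cause.** The group may now be a carboxylic acid. An aryl CF₃ para to NH can hydrolyse when a basic salt spends weeks in wet solvent. Splitting and restraining the fluorines can conceal this, although the model has ten electrons too many.

**What to do.**

1. Save the mother liquor, spare crystals and some starting solid. Run high-resolution negative electrospray mass spectra of each, washing the crystals first. Look for an ion 23.998 Da below the singly charged parent. The crystals and liquor may differ.
2. If fluorine NMR is available, see whether the signal near −60 ppm has been lost.
3. Delete the fluorines, refine everything else and examine the difference map. Two peaks about 123° apart around a planar carbon, usually near the ring plane, indicate carboxyl. Three peaks about 106° apart at 1.33 Å from the carbon, or a ring of density, indicate CF₃. The bond to the ring is no guide, being about 1.49 Å in both.
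4. For carboxyl, refine two unrestrained oxygens. Expect about 1.21 and 1.31 Å for an acid, or 1.25 Å twice for a carboxylate. Place any proton using these lengths, the map and O···O contacts of 2.5–2.7 Å. Recount the potassium ions and correct the formula, since hydrolysis releases acid.
5. Use two restrained CF₃ orientations only if fluorine is supported. Model a mixture only if the crystals contain both compounds.
6. Confirm that the map is flat, the ellipsoids are sensible, the charges balance and the mass matches.

**Afterwards.** Report a converted product as a different compound, regrow the parent quickly from fresh solid in dry solvent, and check stored solutions of its analogues. Evidence for this reaction is thin, and its rate and mechanism are unknown, so let your own spectra and map decide.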